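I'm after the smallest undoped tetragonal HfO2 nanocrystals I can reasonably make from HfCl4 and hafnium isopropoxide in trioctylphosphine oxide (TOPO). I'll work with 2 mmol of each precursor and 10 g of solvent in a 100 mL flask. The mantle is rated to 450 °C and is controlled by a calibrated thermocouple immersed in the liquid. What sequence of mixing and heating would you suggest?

Most people would fret about knowing the true temperature in so hot a flask, but your calibrated, immersed probe takes care of that.

The open issue is how much of the heating your reactants will experience. A mixture brought up gradually can commit itself to one crystal form at intermediate temperatures, so two preparations with identical ingredients and identical end points need not give the same solid.

The tempting way to get small particles is to mix everything cool and warm it gently, going no higher than necessary. Here that backfires. A slow climb to 340 °C gives monoclinic rods about 8 nm long, probably because nuclei form from 200 °C upward, under conditions that favour elongation. You would miss on both size and phase.

Instead, drop the premixed solids into fully heated TOPO. Addition at 340–390 °C gives tetragonal dots, and the hotter end makes them slightly smaller, so choose 390 °C and expect roughly 3 to 4 nm. Mix and seal the powders in a glovebox while the degassed solvent heats alone under argon. Set up a shield and vent into the hood for the sudden flammable, corrosive vapours. Then add everything at once against an argon counterflow, stirring hard. Begin with a two-hour hold and refine it with aliquots. Confirm the phase by diffraction, and measure a few hundred particles by low-dose TEM. The aspect ratio should be near 1.3. If it is 2 or more, check the temperature during the addition.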